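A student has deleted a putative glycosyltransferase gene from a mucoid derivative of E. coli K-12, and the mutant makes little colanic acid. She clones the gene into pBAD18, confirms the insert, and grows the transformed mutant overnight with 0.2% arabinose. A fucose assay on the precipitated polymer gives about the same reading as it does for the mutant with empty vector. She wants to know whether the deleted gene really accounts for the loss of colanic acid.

**Question 1. Does this reading rule out the gene?**

No. Full induction of a multicopy plasmid can supply far more enzyme than the cell normally contains, and too much of a glycosyltransferase can depress polysaccharide output as severely as having none. Meanwhile, the small amount made without arabinose may be enough to repair the defect. She has not yet measured the culture that could show this.

**Question 2. How should she repeat the experiment?**

The two essential additions are uninduced cultures and a wild type carrying her construct.

1. Put the empty vector and the construct separately into both wild type and mutant, giving four strains.
2. Raise starters without arabinose. Use a glucose-free assay medium, because glucose represses the leaky expression she wants to test.
3. Divide each strain between zero and 0.2% arabinose, ideally adding 0.0002%, 0.002% and 0.02%. These doses are starting points, and the low ones may induce only some cells.
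4. Follow growth, harvest at a matching phase, and divide colanic acid by cell density. That division cannot by itself compensate for a long lag.
5. For each dose, including zero, calculate percent rescue as 100 × (C − M)/(W − M). C is the mutant with the construct, while M and W are the empty-vector mutant and wild type at that dose.

**Question 3. How should she interpret the outcome?**

She should begin with zero arabinose. Repeatable rescue there is complementation, even if induction abolishes it. Wherever the construct reduces the wild type's yield or growth relative to empty vector, failed rescue tells her nothing about the gene.

Her working dose is the lowest that gives nearly wild-type output and normal growth. Partial rescue with an unharmed wild type calls for more arabinose. If every dose fails, she should try one copy under the native promoter before abandoning the gene. Any second phenotype she checks may need a different dose.

Evidence for this suppression is narrow and its mechanism is unknown. Some genes do need induction, so she must test both conditions.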